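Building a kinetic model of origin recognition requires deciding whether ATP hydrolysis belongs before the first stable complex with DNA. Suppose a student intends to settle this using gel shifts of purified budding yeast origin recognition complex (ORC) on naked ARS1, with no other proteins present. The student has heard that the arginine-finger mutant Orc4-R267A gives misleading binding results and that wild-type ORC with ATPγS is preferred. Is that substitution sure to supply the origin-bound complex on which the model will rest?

In this system, the substitution is reliable. Wild-type ORC binds about as well with ATPγS as with ATP. The mutant does block hydrolysis, but it also loses the roughly sevenfold stimulation of binding by ATP, for reasons that are unknown. A model based on its weak shift would wrongly require hydrolysis before binding.

Obtain the binding values as follows.

1. Prepare wild-type reactions with ATP, with ATPγS and without nucleotide. Keep ORC below saturation so that differences in binding remain visible. Treat the nucleotide-free reactions with 0.25 U of apyrase before adding ORC.
2. Run a Walker A mutant to show ATP-independent binding, and a probe with a disrupted ORC site to establish specificity.
3. Quantify the single-ORC band and the free probe. Calculate the bound fraction as shifted/(shifted + free), then normalise it to wild type with ATP on that gel.
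4. Divide binding with each nucleotide by binding without nucleotide. Expect strong stimulation from both. A ratio near one would mean that stimulation had been lost.
5. Measure turnover if the incubation is long, because ATPγS is slowly hydrolysed. Should turnover be substantial, try a shorter incubation first.

This assurance covers yeast ORC on naked ARS1 without other loading proteins. Extending the model to another species, another origin or chromatin calls for a binding check in that system. Extending it to helicase loading raises a separate difficulty. ATPγS also inhibits hydrolysis by Cdc6 and Mcm2–7, so it cannot isolate ORC's contribution once they are present. Nor can reduced loading with the mutant be attributed to lost hydrolysis alone.

For the recognition stage, the student should take the values from wild type with ATPγS and write the model so that ATP binding promotes origin binding, with no hydrolysis step required first.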